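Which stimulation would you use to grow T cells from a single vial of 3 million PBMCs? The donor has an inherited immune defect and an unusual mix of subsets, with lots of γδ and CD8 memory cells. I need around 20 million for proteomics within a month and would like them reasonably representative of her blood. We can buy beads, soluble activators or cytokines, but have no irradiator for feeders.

I'd use CD3/CD28 beads with IL-2, IL-7 and IL-15, and harvest early. You probably need only 15- to 25-fold expansion, usually achievable in 10 to 14 days if her defect spares proliferation. IL-15 helps support the γδ and memory CD8 cells, which often lack CD28.

1. Thaw, rest for a few hours, and use about 200,000 cells for a baseline panel covering CD3, CD4, CD8, TCRγδ, Vδ2, CD45RA, CCR7 and CD28.
2. Plate at 1 million cells per mL with one bead per T cell, 100 IU/mL IL-2, and 5 to 10 ng/mL each of IL-7 and IL-15.
3. From day 3, feed every two days, maintaining 0.5 to 1 million per mL.
4. Remove the beads around day 5, recheck subsets at day 7, and freeze a backup when numbers allow.
5. Harvest without restimulating, phenotype again, and wash three times in PBS to remove serum proteins.

If many cells are CD28-negative, I'd choose soluble OKT3 at 30 to 50 ng/mL with the same cytokines, letting her monocytes provide costimulation. PHA is another fallback. Avoid zoledronate, which selectively expands Vδ2 cells.

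Any expansion shifts subsets and remodels the proteome, so grow healthy controls identically, and consider sorting major subsets so that composition doesn't masquerade as disease.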